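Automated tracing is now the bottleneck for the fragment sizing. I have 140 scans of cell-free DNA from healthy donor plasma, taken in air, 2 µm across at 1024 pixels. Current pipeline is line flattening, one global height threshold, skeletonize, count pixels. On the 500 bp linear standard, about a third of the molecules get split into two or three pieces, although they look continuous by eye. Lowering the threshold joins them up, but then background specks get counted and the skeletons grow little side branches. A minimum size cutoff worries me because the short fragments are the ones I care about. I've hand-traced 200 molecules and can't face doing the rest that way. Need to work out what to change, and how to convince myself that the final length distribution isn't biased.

I'd switch to hysteresis thresholding, which keeps faint pixels only when they connect to something convincingly tall. Start with seeds at your current threshold and grow down to about half that, staying above roughly twice the background noise. First, though, redo the flattening with the molecules masked, since unmasked line fits pull down the DNA and its surroundings.

Apply a Gaussian blur of 0.5 to 1 pixel before thresholding, and prune side branches under about five pixels while preserving the longest path. Reject specks by height and width relative to your standard, which spares short DNA. Measure along a smoothed path, because counting pixels underestimates diagonals by up to 29%. If splits persist, join aligned ends within about three pixels, or try TopoStats.

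Tune on half your hand traces and test on the rest, comparing length error, misses, splits and merges by size. Your standard should give one peak near 170 nm, and the plasma DNA should peak near 57 nm (167 bp).

To test for bias, image an equimolar mix of 50, 100, 170 and 500 bp fragments, which also reveals deposition bias, and an extraction blank for false positives. Report the size below which detection becomes unreliable. Exclude molecules touching the edge, correcting for the greater loss of long ones, and check that shifting both thresholds by 20% barely moves the distribution.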